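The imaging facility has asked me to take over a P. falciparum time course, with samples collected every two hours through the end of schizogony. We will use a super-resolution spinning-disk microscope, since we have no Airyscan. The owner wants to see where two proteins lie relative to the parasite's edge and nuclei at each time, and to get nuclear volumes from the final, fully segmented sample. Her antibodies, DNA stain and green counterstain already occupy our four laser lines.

With no fifth line, the counterstain has to supply my boundaries. My reflex would be to make up DyLight 488 NHS ester in protein-free PBS so that nothing competes for it. That would give me rhoptries and centriolar plaques with weak edges. Made up in 3% BSA/PBS, it marks the red cell membrane, parasite plasma membrane and nuclear envelope. This difference is created at the bench, so it should hold on any microscope of comparable resolution.

I need the cells fixed intact in 4% formaldehyde, followed by normal anchoring, embedding, denaturation and expansion. The gels go back into PBS, then through a 30-minute 3% BSA block, primaries and washes.

Then comes the tube I must get right: 10 µg/mL ester, secondaries and DAPI, all in 3% BSA/PBS. If I omit albumin here, I get the density pattern despite having blocked. I will allow 2.5 hours on a slow shaker, dark and at room temperature, then do three PBS/Tween-20 washes of 10 minutes each and swell the gels in water again. My z-step will be 0.2–0.3 µm.

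For the last time point, I will compute DAPI minus ester to sharpen the gaps between nuclei, fit surfaces using an automatic threshold, and go through them for fusions and fragments. If I measure fourfold expansion, I divide volumes by 64. They will still describe DNA staining. Subtraction at earlier stages, or automatic whole-cell masks, would need validating first.

There is not much evidence behind this, and no figure for the improvement. My first session will therefore compare the two diluents on a single gel cut into pieces. Individual planes should show the host outline, parasite edges and nuclear rings, however dim, and subtraction must not eat into the nuclei. Each filename will state the diluent. I should also tell her that the outlines are unexplained and cannot be read as lipid, and that dense organelles need their own PBS-stained piece.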